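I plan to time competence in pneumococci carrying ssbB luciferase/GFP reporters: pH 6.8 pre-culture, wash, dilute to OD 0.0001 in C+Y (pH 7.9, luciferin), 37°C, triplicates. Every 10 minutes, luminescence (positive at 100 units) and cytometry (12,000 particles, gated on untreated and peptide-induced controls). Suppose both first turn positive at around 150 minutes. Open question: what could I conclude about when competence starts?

I picture a cell leaving pH 6.8, where competence is suppressed. Washing strips away free signalling peptide, and dilution leaves it in permissive medium with few neighbours. It resumes growth and secretes peptide until positive feedback fires and ssbB switches on. It should therefore start the clock uninduced, and the long negative stretch fits that.

Could it become competent early without my seeing it? Luminescence alone would worry me, because a fixed 100-unit threshold depends on cell number. With a doubling time of roughly 30 to 40 minutes, the culture expands about 15- to 30-fold by 150 minutes, so growth alone could carry an existing signal over the line. Cytometry, however, scores individuals. Among 12,000 cells, 1% would give 120 positives, and stable GFP would preserve the record of an earlier pulse. Debris will dilute those counts in the sparsest samples, so I would check the cell gate against medium alone, but this matters less as the culture grows.

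A hidden group would therefore have to stay below roughly a percent, depending on gate background. I can't exclude a few such cells, but they would not amount to the culture being competent. Once enough fire to recruit their neighbours, feedback should make them visible within a few samples.

My cell also needs time to make and mature GFP, and it could keep inducing while queued for the cytometer. With prompt reading, I expect errors of around a sampling interval or two, far short of 150 minutes.

I would conclude that population-level competence begins at about 150 minutes under these conditions, with transcription starting perhaps 10 to 20 minutes earlier. The cytometry makes it unlikely that the delay merely reflects plate reader sensitivity, although it does not date the very first cell to switch.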